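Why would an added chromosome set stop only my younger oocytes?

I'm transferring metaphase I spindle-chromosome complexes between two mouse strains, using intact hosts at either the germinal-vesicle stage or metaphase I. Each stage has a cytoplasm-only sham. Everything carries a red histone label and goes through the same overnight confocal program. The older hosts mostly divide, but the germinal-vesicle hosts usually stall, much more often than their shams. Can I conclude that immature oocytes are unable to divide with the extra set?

Best answer: A fluorescence movie records how a cell responds to your manipulation and to being imaged, and the first can change the second. Identically filmed shams therefore can't rule out an artifact. Transfer might make young hosts fragile under the confocal, and success in older hosts doesn't settle that. Test each stage separately, as follows.

Start by setting your filmed shams against your ordinary incubator maturation rate. Poor progress suggests that imaging or handling is stressful, but good progress doesn't show that recipients are unharmed.

Then do the part that matters most. Split the recipients and the shams from each collection, sending half to the confocal and half to the incubator. Hold labeling, fusion, medium and timing constant. Score polar body extrusion in all four groups together, and use spreads to establish that the chromosomes really separated.

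With p as the fraction dividing and n as the number of oocytes in a group, calculate:

D = p(sham) − p(recipient), separately with and without imaging

Interaction = D(imaged) − D(unimaged)

SE of the interaction ≈ √[Σ p(1−p)/n], summed over all four groups

A rough 95% interval is the interaction plus or minus two standard errors, though this is unreliable for very small groups. Make sure the pattern holds across collections.

Any deficit that remains in unimaged oocytes is attributable to the transfer. If it disappears, and its own confidence interval is too narrow to hide an important effect, call the failure imaging-dependent. In that case, keep some oocytes in the stage chamber with no illumination to learn whether light or the chamber is responsible. Correct whichever it is and confirm recovery. Damage to the extra labeled chromatin is conceivable, but you have no direct evidence for it.

Unless you already have a comparable defect in unfilmed cells, say only that fewer young recipients reached anaphase while being imaged and that they may be more sensitive to imaging. Your movies remain useful for chromosome orientation and segregation, provided you note that the dividing cells are a selected subset.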